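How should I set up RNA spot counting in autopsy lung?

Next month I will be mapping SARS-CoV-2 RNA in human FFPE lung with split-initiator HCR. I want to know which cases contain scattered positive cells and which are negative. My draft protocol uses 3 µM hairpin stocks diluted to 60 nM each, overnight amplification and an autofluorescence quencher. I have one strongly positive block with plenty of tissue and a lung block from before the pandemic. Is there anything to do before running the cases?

Yes, test a tenfold lower hairpin concentration alongside your current one. Left overnight on FFPE sections, 60 nM can produce spots unrelated to the target, and a sprinkling of those would look just like the scattered positives you want to find. HCR at 6 nM detects viral RNA specifically in quenched human FFPE lung.

Surplus hairpins might lodge in tissue or assemble without an initiator. Alternatively, stray probes might start the reaction, with dilution dimming both real and false spots. Your pilot needs to track both kinds.

From the positive block, cut neighbouring sections for 6 nM with probes, 6 nM without, 60 nM with, and 60 nM without. Add a section with no hairpins to see autofluorescence. Probe the pre-pandemic lung at both concentrations as well, since it reveals off-target signal that a probe-free slide misses.

Each 6 nM slide needs 0.2 µL of each stock, and each 60 nM slide needs 2 µL. Prepare enough for several slides to make pipetting easier. Give the hairpins 90 seconds at 95 °C in separate tubes, followed by half an hour in a dark drawer at room temperature. Use that half hour to soak the hybridized, washed sections in amplification buffer. Pool the hairpins in 100 µL of buffer per slide, add coverslips, and return everything to the drawer for 12 to 16 hours. Next morning, wash for 5, 15, 15 and 5 minutes in 5× SSC plus 0.1% Tween 20.

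Keep quenching and acquisition the same across slides. Lung can still glow after quenching, particularly in green, and one option is to reject cells that light up in an unlabelled channel.

Retain 60 nM if its controls are clean and 6 nM costs you real spots. Should neither be satisfactory, try 20 nM or cut the time at 60 nM. When 6 nM keeps the viral spots and leaves your negatives quiet, use it for every case.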